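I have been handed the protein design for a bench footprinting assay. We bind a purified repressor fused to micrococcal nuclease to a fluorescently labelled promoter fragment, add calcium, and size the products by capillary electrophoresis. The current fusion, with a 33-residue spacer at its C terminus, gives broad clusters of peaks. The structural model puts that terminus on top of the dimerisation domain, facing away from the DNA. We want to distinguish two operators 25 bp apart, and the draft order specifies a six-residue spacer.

A blank trace from the six-residue fusion could be misread as an empty operator when the nuclease simply cannot reach. Its anchor sits on a domain facing away from DNA, so trimming might abolish cutting without ever tightening it. I will keep the 33 residues and try an N-terminal fusion, since the anchor's position and flexibility seem to matter more. The evidence is thin and comes from yeast, so any short version gets run beside the long one on a single-operator fragment, comparing calcium-dependent cleavage and peak width.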